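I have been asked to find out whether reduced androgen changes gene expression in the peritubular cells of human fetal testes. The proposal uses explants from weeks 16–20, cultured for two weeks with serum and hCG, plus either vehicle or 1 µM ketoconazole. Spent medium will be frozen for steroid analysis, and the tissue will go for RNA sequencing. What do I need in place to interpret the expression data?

Everything rests on testosterone actually falling. Otherwise, unchanged transcripts would tell me nothing about androgen dependence.

Ketoconazole does lower it in serum-containing cultures of this age without hCG. Our proposal includes hCG, though, and limited evidence suggests that this can leave no clear suppression. Findings vary from lab to lab, so I need my own check.

I'll divide at least three specimens among vehicle and drug, each with and without hCG, in replicate. For early and late medium separately, I'll work out 100 × (1 − drug/matched vehicle). If hCG shrinks that figure and unstimulated controls keep producing, I'll drop it. If suppression is at least as good with it, it stays.

Even without hCG, I should expect a reduction of only about a third. A flat expression profile could therefore mean that the cells still had enough androgen, and I'll have to report it that way.

I'll assay the main experiment's medium first, and book the sequencing only once the fall is confirmed.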